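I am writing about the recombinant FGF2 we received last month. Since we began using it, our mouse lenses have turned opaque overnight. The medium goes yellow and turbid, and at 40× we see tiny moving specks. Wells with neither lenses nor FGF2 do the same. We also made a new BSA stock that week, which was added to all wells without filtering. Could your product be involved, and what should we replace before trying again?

The FGF2 is very unlikely to be responsible, because wells without it show the same problem. Yellow, turbid medium with moving specks indicates bacterial contamination, and the unfiltered BSA stock is the leading suspect because it was new and went into every well. BSA powder is generally not sterile. The bacteria and the acid they produce would explain the opaque lenses.

Please disinfect and discard the affected cultures, the BSA stock and any medium made with it, keeping a small sealed sample of the stock for testing. Clean the hood and incubator, replace the pan water and sterilize your instruments. Prepare fresh BSA, for example at 10% in sterile water or PBS, pass it through a 0.22 µm low protein binding filter and freeze single-use aliquots. Filtering the old stock will not rescue it, since bacterial toxins pass through, and antibiotics will not either.

Before using more animals, incubate antibiotic-free medium at 37°C for 48 to 72 hours in four conditions: alone, with old BSA, with new BSA, and with new BSA plus FGF2. Growth only with the old BSA confirms the source. If medium alone turns cloudy, open a new bottle and check shared supplements, plasticware and handling. If the new BSA also fails, check the diluent and filtration, or buy a sterile solution.

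One thing to check is how the FGF2 was reconstituted. If you used that BSA as the carrier, or entered the vial with a tip that had touched contaminated medium, discard those aliquots too. Otherwise you can keep it, provided its test well stays clear. Should only the FGF2 well show growth, send us the lot number and reconstitution details so we can investigate.

Once the test wells stay clear, restart with a couple of lenses in fresh medium containing 100 U/mL penicillin and 100 µg/mL streptomycin, alongside a well without a lens.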